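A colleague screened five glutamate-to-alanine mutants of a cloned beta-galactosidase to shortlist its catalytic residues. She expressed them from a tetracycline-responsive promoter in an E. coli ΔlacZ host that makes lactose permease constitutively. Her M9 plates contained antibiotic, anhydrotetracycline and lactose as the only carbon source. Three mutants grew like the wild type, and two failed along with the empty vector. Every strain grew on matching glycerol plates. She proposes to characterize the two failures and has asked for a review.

Her shortlist is reasonable, and she should go ahead.

The thing to ask of an induced complementation screen is how much product growth requires. Where the requirement is tiny, as for biotin, abundant mutant enzyme can satisfy it with very little activity, and a catalytic residue may appear dispensable. In that setting the deciding plate should have as little inducer as the wild type allows.

Here, lactose is the only carbon source. Building a colony takes continuous, bulk hydrolysis, which a nearly dead enzyme cannot provide. Induction is appropriate, and removing it might simply starve the wild type. Her controls also show that growth on lactose depends on the insert and that the induced constructs are tolerated.

She should purify the two candidates and the wild type, verify that they are soluble and folded, and measure initial rates on ONPG at several enzyme concentrations. A severe defect in a folded protein would support a role in catalysis. Deciding which glutamate, if either, is the nucleophile will take further mechanistic work.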